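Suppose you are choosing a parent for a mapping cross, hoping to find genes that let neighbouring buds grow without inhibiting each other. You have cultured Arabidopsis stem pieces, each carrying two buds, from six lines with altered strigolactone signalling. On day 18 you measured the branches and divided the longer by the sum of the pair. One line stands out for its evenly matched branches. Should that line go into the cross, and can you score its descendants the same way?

Before you commit a year to this, ask when those branches grew. In some genotypes the winner often stops elongating, and the bud it had suppressed then catches up. Your ratio, the relative growth index, slides back toward 0.5 despite strong competition. You could end up mapping branch arrest.

So repeat the parental assay, measuring both buds daily. Keep explants in which a bud exceeds about 2.5 mm per day, and record what percentage qualify. For each, plot top length against bottom length and connect the days.

Now look at the route. Does it climb the diagonal? Those buds grew together, which is the trait you want. Does it hug an axis and then swing toward the diagonal? Those buds took turns. Check against time whether the second started as the first slowed, and count both routes in every line.

Choose a parent whose buds usually grow together. If either parent often takes turns, plan on time courses for the descendants too, because final lengths could put opposite behaviours into one mapping class.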